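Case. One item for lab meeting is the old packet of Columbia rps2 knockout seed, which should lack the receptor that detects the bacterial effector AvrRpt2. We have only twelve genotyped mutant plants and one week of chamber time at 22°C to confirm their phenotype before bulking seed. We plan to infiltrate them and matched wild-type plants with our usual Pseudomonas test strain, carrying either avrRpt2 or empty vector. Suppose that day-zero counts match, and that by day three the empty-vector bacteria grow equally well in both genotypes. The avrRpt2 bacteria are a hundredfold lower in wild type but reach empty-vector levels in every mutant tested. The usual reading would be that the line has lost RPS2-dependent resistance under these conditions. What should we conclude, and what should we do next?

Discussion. A hundredfold gap is between six and seven bacterial doublings, while scatter in these counts is usually a few fold, so noise is a poor explanation. Let's see whether anything other than lost resistance could erase that gap in the mutant.

The mutant leaves might have received more bacteria, but the day-zero counts match. The old seed might have produced weak plants that let anything grow, but empty-vector bacteria do equally well in both genotypes, and wild type restricts growth only when the effector is present. The strain might have lost its plasmid or stopped delivering AvrRpt2, but the same inoculum is strongly restricted in wild type. Heat can suppress this kind of immunity, but 22°C is a normal assay temperature, and the wild-type response shows that the chamber permits it.

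Saturation deserves a little more thought. By day three the empty-vector bacteria may be near the leaf's carrying capacity, so a slightly delayed population could have caught up. That could hide a small residual response, and we shouldn't claim that the plants cannot perceive AvrRpt2 at all. It doesn't threaten our claim, though, because normal RPS2 resistance is still holding the bacteria down a hundredfold at that same time point.

What about a mixed or mislabeled packet? These individuals are genotyped, and every one tested is susceptible. A second mutation in the same pathway is formally possible, but the known knockout already predicts exactly this result. Complementation would matter if we were assigning a new function to the gene, whereas we are only checking a stock. None of these alternatives gives us a reason to spend more plants or chamber time.

So if the counts come out as described, I'd be very confident in the usual reading, that the line has lost RPS2-dependent resistance under these conditions. Infiltrating and sampling a few leaves leaves the plants able to flower. Let's run the assay as planned, then let the confirmed mutants self and bulk their seed.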